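The point of trapping ParB in its clasped shape is to estimate how much of this bacterial protein has gripped DNA. My reading says that it badly undercounts in normal cells, probably because nucleotide hydrolysis undoes the clasp so promptly.

Dextran labelling, intended to measure fluid entry into fly cells, has a related weakness. Latrunculin A hinders both entry and release, letting treated cells catch up during long incubations. In both, what I see is a balance between gain and loss.

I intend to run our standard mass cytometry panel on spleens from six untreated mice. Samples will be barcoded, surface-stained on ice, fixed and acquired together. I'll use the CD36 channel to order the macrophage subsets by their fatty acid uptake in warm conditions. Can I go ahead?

Metal tags won't stop this being one balance read as a rate. Membrane CD36 answers to the clasped protein, and its retrieval to unclasping. A subset that retrieves it quickly could land undeservedly at the bottom. Shortening a pulse, as with dextran, won't rescue me, because I'm not following any cargo.

For spleen that is conjecture, but naive peritoneal rankings really do invert. Small MHCII+CD206+ cells carry less cold-stained CD36 than large residents and take up more BODIPY C16. Trafficking may contribute, as MHCII-high cells gain surface CD36 within 20 minutes at 37 °C.

Before running, I'll add intracellular CPT1A and consult Cd36/Pparg transcripts, both better guides in peritoneum. I'll also reserve live cells for fluorescence cytometry after 20 minutes at 37 °C with 5 µM BODIPY C16 and 0.5 mM BSA, and let that measurement set the order.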